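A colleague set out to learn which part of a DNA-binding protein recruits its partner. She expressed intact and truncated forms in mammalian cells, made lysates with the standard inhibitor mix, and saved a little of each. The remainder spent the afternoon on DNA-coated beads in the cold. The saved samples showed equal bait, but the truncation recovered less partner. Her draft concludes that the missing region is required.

The conclusion is premature, because she measured bait before the step in which it could vanish. Truncations can be degraded preferentially in cold lysate, where standard mixes leave the proteasome largely uninhibited. She should repeat the experiment with fresh MG-132, at 20 µg/mL, added to the mix in every tube. Not every protein needs it, so she should compare starting and finishing blots of complete reactions with and without the drug. Once nothing declines, she can compare bound-to-input partner ratios, which allow for construct effects on partner levels, using a DNA configuration that supports the complex.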